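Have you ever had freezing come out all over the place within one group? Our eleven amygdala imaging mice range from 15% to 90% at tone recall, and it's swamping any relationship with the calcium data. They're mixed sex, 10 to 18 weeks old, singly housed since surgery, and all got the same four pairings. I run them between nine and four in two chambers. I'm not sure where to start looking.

That spread is common, and I'd check scoring first, then plot freezing against your other variables.

1. Hand-score the two highest and two lowest mice blind. Cable sway hides freezing, so if scores disagree, mask the cable and rescore.

2. Check pre-tone freezing. High baselines suggest context generalization or scope burden, so try a more distinct context and longer habituation. If mice often prop the scope on the floor or wall, even hand scoring may not separate rest from freezing, so set those scores aside and lighten or support the load.

3. Split by chamber, review shock reactions and measure the current at both grids. Poor acquisition suggests weak shocks or amygdala damage, so check lens placement too.

4. Plot sex, age, isolation time and run time. Eleven mice will only give hints, so counterbalance next time.

If the spread survives, use it as a continuous predictor, and compare calcium across freezing and moving periods within each mouse.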